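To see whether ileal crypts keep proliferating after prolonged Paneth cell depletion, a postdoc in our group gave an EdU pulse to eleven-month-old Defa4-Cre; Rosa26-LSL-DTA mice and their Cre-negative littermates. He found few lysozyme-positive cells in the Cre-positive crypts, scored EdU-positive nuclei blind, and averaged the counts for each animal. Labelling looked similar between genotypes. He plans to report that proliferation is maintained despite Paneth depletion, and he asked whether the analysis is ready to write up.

His reading is sound. Age becomes a concern when Defa4-Cre deletes a lineage-specifying gene such as Atoh1, because older mutants can lose secretory cells broadly in the small intestine, possibly through surviving mutant clones. His mice instead carry a DTA allele, which kills recombined cells and leaves Atoh1 intact in the survivors, so such clones should not accumulate. He should go ahead with the littermate comparison, reporting the extent of Paneth depletion and the difference in EdU counts with its confidence interval, to show how large a change remains possible.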